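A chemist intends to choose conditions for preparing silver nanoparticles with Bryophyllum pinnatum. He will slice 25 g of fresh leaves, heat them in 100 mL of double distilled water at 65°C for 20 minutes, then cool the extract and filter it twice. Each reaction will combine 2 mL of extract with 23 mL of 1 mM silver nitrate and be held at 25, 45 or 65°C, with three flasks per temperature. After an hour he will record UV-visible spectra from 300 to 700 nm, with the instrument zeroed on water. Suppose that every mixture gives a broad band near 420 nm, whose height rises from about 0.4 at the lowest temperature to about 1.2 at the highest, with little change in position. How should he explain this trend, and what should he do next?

Let's start with what could absorb at 420 nm. We zeroed on water, so the extract contributes too. But it is diluted 12.5-fold, and its phenolics absorb mainly in the ultraviolet, leaving a sloping tail in the visible. Silver nitrate has essentially no absorbance at 420 nm. To explain our trend, the background would have to form a distinct band and gain 0.8 absorbance units on mild warming. That is unlikely, although a small offset is plausible.

Next, the usual leaf recipe quietly assumes that one batch of extract resembles another. Bryophyllum is a succulent with crassulacean acid metabolism, so it stores malic acid overnight and consumes it by day. Harvest time can shift extract pH by roughly a unit, and phenolics reduce silver more slowly in acid. That could matter considerably between batches, but if all nine flasks share one extract, it cannot produce our temperature trend.

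Now we can read the band itself. Its steady position suggests broadly similar particles, so greater height mainly means more metallic silver. We have 0.92 mM silver, which at full conversion would give an absorbance of very roughly 10 in a 1 cm cell. If these samples were undiluted, even the hottest is probably far from finished.

So we explain the trend as faster reduction at higher temperature, giving more silver nanoparticles within the hour. We should take 65°C forward as the best condition tested, without assuming it gives a threefold higher final yield. Next we follow the spectra to a plateau, diluting as needed, alongside heated extract-only and silver-only controls. Then we vary extract amount and pH, keeping harvest time fixed, and check particle size by electron microscopy and stability on storage.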